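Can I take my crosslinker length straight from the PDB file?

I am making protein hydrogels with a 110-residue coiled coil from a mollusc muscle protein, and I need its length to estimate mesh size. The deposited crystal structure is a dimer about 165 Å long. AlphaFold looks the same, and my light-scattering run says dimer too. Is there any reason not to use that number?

It could be twofold too large. Your chains might form hairpins that pair into a four-helix bundle of unchanged mass, even though crystallisation and AlphaFold both picked an extended packing of similar energy.

Send the free dimer for SEC-SAXS (size exclusion with small-angle X-ray scattering). Its distance distribution ends at the particle's length. Get the cross-sectional radius Rc from the slope, −Rc²/2, of ln[qI(q)] versus q², staying below qRc ≈ 1.3. Keep your number if the length matches and Rc is 8–9 Å. Something near 80 Å with Rc of 10–14 Å suggests hairpins.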